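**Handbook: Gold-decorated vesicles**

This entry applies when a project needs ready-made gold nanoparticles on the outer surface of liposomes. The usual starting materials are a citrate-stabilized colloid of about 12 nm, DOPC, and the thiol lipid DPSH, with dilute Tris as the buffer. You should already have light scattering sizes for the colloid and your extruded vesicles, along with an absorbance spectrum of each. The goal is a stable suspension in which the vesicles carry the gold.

1. Measure vesicle zeta potential in the working buffer. DPSH's phosphate makes DOPC membranes negative, so simple mixing leaves citrate gold repelled and unable to reach the thiols.
2. If the reading is negative, remake the vesicles with DOPC, DOTAP and DPSH at 65:25:10 by mass. This step matters most, because a positive membrane draws gold into contact.
3. Add 100 µL of extruded liposomes (3 mg/mL) to 220 µL of stirring colloid (roughly 1 mM gold atoms). Stir for two hours at room temperature to allow attachment.
4. Vary that ratio, since it is only a starting point. Keep the highest loading that avoids aggregation.
5. Compare with both starting materials, because no single sign proves binding. Look for a Z-average gain of roughly 15–45 nm, polydispersity near or below 0.2, and no gold or aggregate peak. Zeta potential should fall, and the plasmon should move about 10 nm redward after liposome subtraction.
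6. Run a thiol-free control before claiming Au–S bonds. The evidence for them is indirect, and DOTAP itself binds gold.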